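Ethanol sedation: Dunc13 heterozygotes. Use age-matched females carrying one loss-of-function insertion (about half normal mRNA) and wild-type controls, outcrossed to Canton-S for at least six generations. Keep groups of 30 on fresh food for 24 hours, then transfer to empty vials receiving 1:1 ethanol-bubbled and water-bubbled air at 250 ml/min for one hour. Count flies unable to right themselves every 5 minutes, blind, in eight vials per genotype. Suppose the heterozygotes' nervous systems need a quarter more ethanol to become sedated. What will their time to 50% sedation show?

What I am really timing is how long internal ethanol takes to reach the concentration at which a fly can no longer right itself. That depends on both the neural threshold and the rate of accumulation. Under continuous vapour at this strength, I expect internal ethanol to keep climbing through the period when flies fall, so a higher threshold should be crossed later.

Could unequal uptake or clearance hide that? The heterozygotes would need to accumulate ethanol roughly a quarter faster to cancel the effect. These are outcrossed females matched for age and feeding, and Dunc13 is a presynaptic vesicle-priming protein with no obvious role in ethanol metabolism. Small differences in body size or ventilation are possible, but I see no reason to expect one that large. Measuring whole-fly ethanol after a fixed exposure would confirm this.

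Righting also depends on motor competence, so weakened synapses could make flies fall sooner. However, one working copy should support ordinary righting, and the stated threshold already describes how much ethanol their nervous systems can tolerate. With no threshold difference, I would expect essentially overlapping curves.

Could the timing miss the shift? If controls reach 50% sedation at roughly 20 to 30 minutes, a proportional delay would be about 5 to 8 minutes. Interpolating each vial's curve from five-minute counts should resolve that across eight vials, and it fits comfortably within the hour.

I therefore expect the heterozygotes to take longer to reach 50% sedation, by roughly a quarter, with their sedation curve shifted to the right. On the illustrative timing above, that means about 25 to 38 minutes. The delay could be somewhat larger if accumulation is already slowing, or smaller if there is an initial delivery lag, so the time ratio will only approximate the threshold ratio, but it should correctly show resistance.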